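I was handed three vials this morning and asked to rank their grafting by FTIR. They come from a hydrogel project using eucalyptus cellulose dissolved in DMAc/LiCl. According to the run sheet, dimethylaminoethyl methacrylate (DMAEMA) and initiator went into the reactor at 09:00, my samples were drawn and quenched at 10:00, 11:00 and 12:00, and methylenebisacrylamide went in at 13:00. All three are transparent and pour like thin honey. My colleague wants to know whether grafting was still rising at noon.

My first question is what could contribute ester signal besides grafted chains. When DMAEMA polymerizes alongside a divinyl crosslinker, even a runny cellulose solution can hold gel particles about 30 µm wide. Water traps them in the cellulose, and they can then account for most of the apparent grafting. For such a sample I would dilute fivefold with DMAc/LiCl, centrifuge and filter before precipitating.

But the crosslinker entered the reactor an hour after my last vial was taken. These samples never met it, so that source of particles is absent, which fits their clarity. Spinning them would gain me nothing, and I will precipitate them directly.

What I do have to remove is solvent, lithium chloride, leftover monomer and free PDMAEMA chains. The usual washing is meant for exactly those, so my plan is as follows.

1. I will pour 10 mL from each vial into its own beaker holding about 500 mL of deionized water.
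2. I will leave the solids soaking for about five days and change the water every two days. All three get identical treatment so that uneven washing does not create a trend.
3. I will dry them under vacuum until their masses stop changing.
4. I will record the spectra with the same settings and baselines, including the starting cellulose as a reference.
5. I will divide the ester intensity at 1724 cm⁻¹ by the glycosidic intensity at 897 cm⁻¹, using several pieces of each solid to see the scatter.
6. I will plot that ratio against sampling time and see whether the noon value exceeds the 11:00 value by more than the scatter.

I will call the result a relative grafting index. Some free chains could stay entangled, so I cannot claim covalent attachment from these spectra, and I will not quote mass percentages without calibrating against known blends. The beakers can be set up this afternoon.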